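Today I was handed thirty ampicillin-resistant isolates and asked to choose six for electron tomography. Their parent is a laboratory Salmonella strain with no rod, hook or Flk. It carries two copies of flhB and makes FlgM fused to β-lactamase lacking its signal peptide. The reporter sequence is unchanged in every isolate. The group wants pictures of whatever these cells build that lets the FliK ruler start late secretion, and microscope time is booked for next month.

Before choosing, I need to know what resistance proves. It only tells me that the enzyme reached the periplasm. With the usual recessive flhB mutants masked, perhaps half my isolates could be secY (prl) mutants, whose Sec channel accepts proteins without signal peptides. Their reporter would sequence perfectly. That fraction rests on little evidence, so I will count my own.

I'll delete fliP in all thirty first. Anything still resistant comes off the imaging list, and I'll check it for secY changes or a flgA signal peptide fusion.

In the rest, I'll delete fliK and, separately, restore flk. It is tempting to read a need for FliK as proof of a structure. But a partly defective export pore can also let FliK flip the switch, probably by slowing its passage, although that is an inference. If both changes abolish resistance, I'll sequence fliP, fliQ and fliR. Reduced ampicillin resistance with FlgE-Bla or FliK-Bla would support a pore defect, though normal values wouldn't exclude one.

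I should warn the group today that even the flagellar isolates may have no new structure to photograph.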